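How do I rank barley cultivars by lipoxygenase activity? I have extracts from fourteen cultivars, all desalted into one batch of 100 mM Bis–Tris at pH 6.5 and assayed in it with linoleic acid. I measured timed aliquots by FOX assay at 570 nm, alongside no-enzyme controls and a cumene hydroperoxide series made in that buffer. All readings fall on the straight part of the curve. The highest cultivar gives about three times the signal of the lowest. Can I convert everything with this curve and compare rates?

Yes, that curve will serve for all fourteen. Separate calibrations become necessary when samples reach the FOX reagent in different buffers or at different pH values, because its excess acid does not erase their influence on color. In a Tris pH profile, for instance, the response can roughly double from pH 8 to 10. Comparing different fatty acids also calls for a correction, since their hydroperoxides respond unequally.

Your extracts and standards are all in the same Bis–Tris at pH 6.5, and every reaction uses linoleic acid. The same slope therefore applies throughout, and extra curves would only duplicate it.

Subtract the no-enzyme absorbance from each reading and divide by your slope. Fit concentration against time over the early, linear period, normalize to protein or grain mass, and rank the cultivars with the variation among replicate extracts shown.

Describe the rates as cumene hydroperoxide equivalents. They will run somewhat below the true amounts of linoleic hydroperoxide, but by a common factor that leaves your ranking and ratios intact.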